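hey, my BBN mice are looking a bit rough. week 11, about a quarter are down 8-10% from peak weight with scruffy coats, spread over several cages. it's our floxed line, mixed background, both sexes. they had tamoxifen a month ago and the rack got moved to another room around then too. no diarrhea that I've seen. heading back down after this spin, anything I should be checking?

My first suspect is the tamoxifen-induced deletion, then the room move, then urinary trouble. Week 11 is early for BBN bladder tumors unless your knockout speeds things up, and tamoxifen's own weight dip should have passed.

1. Take the genotype list down. If only Cre-positive mice look rough beside healthy cagemates, suspect the deletion or Cre toxicity. Induced Cre-only controls separate those.
2. If whole cages are affected, check sippers, bottle weights and food, then ask about temperature, light timers, vibration and the new room's sentinel results. Fix or relocate as needed.
3. Look for bloody urine, wet fur or a bladder that stays full, and feel for enlarged kidneys. A mouse that can't urinate needs the vet or euthanasia now.
4. Check skin tenting, incisors and fight wounds, plus scrotal swelling in males and swollen bellies or discharge in females, since tamoxifen can cause hernias and uterine problems.
5. See when each weight curve turned. A drop at the move suggests husbandry, while a steady slide suggests disease.

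Give affected cages wet chow and gel, weigh daily and tell the vet today. If they're still sliding in two or three days, discuss pausing BBN and necropsy the worst one, sooner if it hits your endpoint. Take serum for urea and creatinine, plus kidneys, ureters, bladder, liver and gut.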